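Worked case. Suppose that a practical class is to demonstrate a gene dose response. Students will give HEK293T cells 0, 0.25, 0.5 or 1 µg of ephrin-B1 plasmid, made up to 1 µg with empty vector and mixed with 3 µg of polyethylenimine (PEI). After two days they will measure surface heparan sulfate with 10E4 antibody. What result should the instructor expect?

Notice that a fixed ingredient of the mixture has its own action on the measured quantity. Where such an ingredient creates a deficit, a rising curve may trace relief of that deficit, with nothing ever exceeding normal.

Here PEI promotes proteoglycan internalization, so the zero point is already depleted. Ephrin-B1 probably counteracts the loss. Staining may therefore climb with dose, although the curve's shape is unknown, and students would wrongly infer that the protein raises resting heparan sulfate. Neither constant PEI nor a control protein would reveal the error.

The instructor should add untreated cells and repeat the series with Lipofectamine, harvesting everything together without trypsin. The lipid's zero point must match untreated cells, and surface expression should be similar between reagents. Protection should give a PEI curve approaching the untreated level and a flat lipid curve. A true increase should carry the lipid curve above that level, even if depletion keeps the PEI curve below it.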